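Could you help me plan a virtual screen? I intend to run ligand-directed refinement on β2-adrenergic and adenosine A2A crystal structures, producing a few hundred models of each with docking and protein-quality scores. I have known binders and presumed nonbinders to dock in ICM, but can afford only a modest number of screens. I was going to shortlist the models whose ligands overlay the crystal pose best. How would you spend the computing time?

An overlay-based shortlist would treat a correct pose as proof of a good screening pocket. For both your receptors, refined this way and screened in ICM, some well-overlaid models recover binders less effectively than the starting crystal, and some poorly overlaid ones do better than it.

Spend the time on variety. Combine the two normalized scores with equal weights and keep 25 models per receptor. Tabulate each ligand's hydrogen-bond, ionic, aromatic and hydrophobic contacts, residue by residue. Define the distance between two models as one minus the fraction of their combined distinct contacts that both make, and cut the clusters at roughly 0.6. Screen the crystal and the best scorer from every cluster, however small, taking each compound's best of three runs. This usually turns up an improvement on the crystal, though its advantage over your overlay rule remains an open question.

To decide that, screen a few models your rule accepts and as many representatives it rejects. Select winners using half the binders and nonbinders, then compare on the untouched half with bootstrap intervals. Use the crystal if it comes first. Failing that, keep your rule when accepted models win or tie, and abandon it when a rejected model is clearly ahead.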